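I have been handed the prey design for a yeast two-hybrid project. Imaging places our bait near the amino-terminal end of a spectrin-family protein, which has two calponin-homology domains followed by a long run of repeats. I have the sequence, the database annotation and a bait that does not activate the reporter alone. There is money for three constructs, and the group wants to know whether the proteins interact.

My instinct is to order CH1–CH2, CH2 with repeat 1, and the whole region. But all three contain intact CH2. If something within it blocks binding, I will have bought the same false negative three times. In β-spectrins, its first helix can do that even with CH1 gone.

So I need to mark helices, using an alignment with βII-spectrin. My first prey will begin just beyond that helix and keep the rest of CH2, the linker and repeat 1. The second will match it with the helix put back, which tests inhibition and covers a partner needing the complete fold. The third will be the whole region, since I cannot exclude CH1 binding.

I will compare them from 0 to 200 mM 3-aminotriazole, including 1, 2, 5 and 10 mM, to rank them, and blot any weak ones. If the shortened prey wins, bait mutants and a similarly cut paralogue will check for stickiness. The evidence for this helix comes only from β-spectrins, so in another relative my cut is a hedge.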